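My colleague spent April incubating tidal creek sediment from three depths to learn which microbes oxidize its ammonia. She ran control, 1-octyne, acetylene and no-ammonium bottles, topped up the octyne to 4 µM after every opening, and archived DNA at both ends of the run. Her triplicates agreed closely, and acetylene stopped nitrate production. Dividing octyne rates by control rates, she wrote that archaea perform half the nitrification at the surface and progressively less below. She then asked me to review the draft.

I told her that the conclusion needs evidence that octyne stopped the bacteria at every depth. Tight triplicates show only repeatability, and acetylene says nothing about how well a different inhibitor worked.

With no growth and unaffected archaea, her ratio equals a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity left. Bacteria running at half speed, which is plausible in sediment despite top-ups, would give her surface result with no archaeal contribution. Stronger inhibition below would supply the trend.

I recommended measuring both groups' amoA in the archived DNA. A bacterial increase in octyne bottles that made nitrate would indicate incomplete inhibition, provided those bacteria grow only on ammonia. She should then fit a two-group growth model to all treatments, estimate f separately for each depth, and integrate the uninhibited rates to obtain shares.

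The evidence for this failure is indirect, so her own samples should decide the matter. Meanwhile, the draft should say "octyne-resistant nitrification" and acknowledge that bacteria may contribute.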